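Short-read sequencing is often used to confirm duplications discovered with long reads. Confirmation requires reads across the junction between copies, and these can be scarce even when the junction is distinctive, probably because such regions sequence poorly. A real variant is left without support.

Staining tissue for related malaria parasites presents a comparable difficulty. Species probes can leave some parasites unlabelled, possibly because their RNA is folded out of reach, and the better-detected species then gains an undeserved share. Unequal detection thus produces two errors together: some things seem absent, and others seem too common.

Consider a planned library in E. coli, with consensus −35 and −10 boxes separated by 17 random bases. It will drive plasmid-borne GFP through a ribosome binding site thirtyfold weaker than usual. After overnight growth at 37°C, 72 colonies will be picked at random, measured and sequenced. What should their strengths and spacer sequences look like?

Between the designed pool and the measurement lies a recovery step, the founding of a colony, and both errors can enter there. Promoters that the host cannot tolerate will be missing, like the unread junctions. Tolerable ones will gain share, like the well-stained species. The mechanisms differ, but the histogram will again look reasonable, inviting the reader to accept its upper end as the true maximum.

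The particulars must come from knowledge of this system. Roughly four-fifths of the expected colonies may never appear, and weakening translation need not restore the strongest promoters. Transcription or the transcript is probably responsible. Expect a false ceiling, with most survivors carrying an extended −10 motif, which can reduce output when both boxes are consensus. To test this expectation, prepare 15 bp spacer and promoterless libraries alongside, in replicate and with matched DNA and cells. Look for a yield deficit beyond replicate variation, and for motif enrichment relative to several dozen clones from each control.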